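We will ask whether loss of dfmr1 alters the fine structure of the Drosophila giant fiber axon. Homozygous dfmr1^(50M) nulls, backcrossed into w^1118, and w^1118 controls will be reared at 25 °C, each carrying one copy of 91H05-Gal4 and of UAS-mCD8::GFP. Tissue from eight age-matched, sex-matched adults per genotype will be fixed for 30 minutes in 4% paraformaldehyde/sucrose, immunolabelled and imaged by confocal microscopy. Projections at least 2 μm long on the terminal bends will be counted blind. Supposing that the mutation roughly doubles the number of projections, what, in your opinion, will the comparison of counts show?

Your counts depend on thin projections surviving preparation and remaining visible, so I would first consider fixation. Fine processes can retract or fragment in paraformaldehyde, but a 2 μm projection labelled with membrane GFP and amplified by antibody is well within confocal reach, and 30 minutes is a reasonable fixation for tissue this small. Losing the same fraction in both genotypes would preserve the ratio. To erase a doubling, the mutants would have to lose about half their projections while controls lost none, and nothing here suggests such selectivity.

Unequal labelling could also bias the counts, since brighter axons reveal more faint branches. Both groups carry one copy of the driver and reporter, however, and any remaining expression difference is unlikely to hide or reveal half the projections above your length threshold.

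Genetic background matters for attribution, because variants closely linked to dfmr1 can survive backcrossing. Your backcross removes most of that concern, and you are supposing that the mutation itself causes the increase. A rescue or second allele would strengthen the eventual causal claim without changing this prediction.

I expect the nulls to show roughly twice as many projections per terminal bend as the w^1118 controls. With the two bends averaged within each fly, eight flies per genotype should resolve that difference if the standard deviation is around a third of each group's mean or less, although individual counts may overlap.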